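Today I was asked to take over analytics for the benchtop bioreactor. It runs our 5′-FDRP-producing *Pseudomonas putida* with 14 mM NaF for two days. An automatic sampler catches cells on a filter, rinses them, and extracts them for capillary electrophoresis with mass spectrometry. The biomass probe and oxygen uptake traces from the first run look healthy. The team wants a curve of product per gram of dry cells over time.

First I need to see where the filtrate goes. If it runs to waste, most of our product probably goes with it. Fluoride-fed cells of this species retain little 5′-FDRP despite its charge, and filtering separates them from the medium just as centrifuging does. Healthy reactor traces can hide a permeable minority.

I'll put collection vials on the filtrate and rinse lines, sampling before the dose and near hours 2, 24, and 48. The instrument must quantify submicromolar product in salty broth, so I'll verify that first. Passing standard through the sampler and spiking loaded filters will give me recoveries.

For each stream, I'll multiply concentration by volume and divide by recovery, per milliliter sampled. I'll plot filtrate plus rinse plus cells over dry mass, with the filtrate's share alongside.

Side flasks of producer and parent will get NaF, equal NaCl, or nothing, followed a day later by propidium iodide readings corrected for density. Those can reveal fluoride damage, but I still won't have distinguished leakage from export.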